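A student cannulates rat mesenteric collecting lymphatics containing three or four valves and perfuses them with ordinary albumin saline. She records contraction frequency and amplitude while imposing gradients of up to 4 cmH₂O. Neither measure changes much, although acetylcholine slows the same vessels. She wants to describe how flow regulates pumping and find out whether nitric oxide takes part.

**Does the flat response indicate damage?**

No. Healthy segments this long rarely respond at these gradients, probably because their resistance keeps shear low.

**How can she reveal inhibition?**

She can use two-valve segments, or add 1 mM L-arginine to the lumen of long ones and report an enhanced response. Either usually works, but evidence is limited, so she should pilot it.

**Which vessels should receive L-NAME?**

She should use separate, unsupplemented two-valve segments, testing flow before and after 20–30 minutes at 100 µM in the bath. Arginine often outcompetes this dose, falsely suggesting nitric oxide independence.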